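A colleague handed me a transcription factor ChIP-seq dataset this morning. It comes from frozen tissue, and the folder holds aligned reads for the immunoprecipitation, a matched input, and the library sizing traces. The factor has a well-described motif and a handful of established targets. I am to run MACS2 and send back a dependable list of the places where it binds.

My instinct is to pass in the input and be done, but what does that actually change? MACS2 would then take its local rates from the input instead of the ChIP's own neighborhood. If the input is patchy, the bar could drop below the real background, and I could gain a crowd of weak calls.

So I need two runs that differ only in `-c`. I'll get the insert size from the traces, subtracting adapters, fix it with `--nomodel --extsize`, use `-q 0.05`, and filter both outputs against the blacklist. A severalfold increase with input would worry me, as would a collapse at `-q 0.01`.

Counts won't settle it, though, and overall quality scores will be flattered by the strong sites. I'll pull out the added peaks and ask whether they stand above their flanks and beat matched random regions for motif content. If they do, the input stays. If they don't, I'll send the no-control calls, less any with matching input pileups.

This concern rests on little evidence, so I won't prejudge it. I'll verify the established targets and send both counts.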